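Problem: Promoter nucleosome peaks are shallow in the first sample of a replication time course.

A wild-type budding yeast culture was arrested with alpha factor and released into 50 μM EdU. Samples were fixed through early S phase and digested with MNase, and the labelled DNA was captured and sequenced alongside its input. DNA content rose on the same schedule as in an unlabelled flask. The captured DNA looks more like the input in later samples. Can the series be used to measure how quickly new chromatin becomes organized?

Yes. Shallow peaks that sharpen with time are expected of maturing chromatin, and EdU is the right label for following them.

The label becomes a concern in cac1Δ cells, which lack CAF-1 function. Releasing them into this same dose can activate the checkpoint and severely impede S phase, so time courses involving that mutant call for heavy-to-light isotope labelling and CsCl separation in every strain. Here the only strain is wild type, and it keeps pace with its unlabelled control. Continue with the usual analysis.

1. Map the captured and input reads, keeping each pair from the same digest together so that differences in digestion are not mistaken for maturation.
2. Confirm that the earliest captured reads peak at origins and spread outward in later samples.
3. Around isolated origins, find the one-sided distance that contains half the reads. Divide it by the fork speed, about 1.6 kb/min, to estimate DNA age. Time since release is a poor substitute because origins fire stochastically.
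4. Align the nucleosome profiles at promoters, and measure the depth of the peaks and troughs in each captured sample relative to its input.
5. Plot that ratio against DNA age. Expect a half-time near two minutes, with organization about 90% restored by five.
6. Confirm any apparent change in spacing using dinucleosome fragment lengths.

If the curve has too few points on its rising part, repeat the experiment with earlier and closer sampling. Switching to density separation would make that gap worse. It enriches nascent DNA roughly 6-fold, against 20-fold for EdU, and its youngest recoverable DNA is about five minutes old instead of three. By that age, most of the recovery you want to see has finished.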